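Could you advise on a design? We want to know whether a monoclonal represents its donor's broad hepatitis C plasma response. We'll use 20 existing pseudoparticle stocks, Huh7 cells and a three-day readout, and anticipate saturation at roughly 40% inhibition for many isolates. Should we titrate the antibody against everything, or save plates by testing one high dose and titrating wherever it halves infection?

Your second design disposes of candidates on a single pass mark. When that mark suits strong responders, the losses are concentrated among real but less striking ones. People studying rotary motors meet this when they keep only beads tracing obvious circles: many working motors are excluded, and the speed estimate can be skewed.

You would exclude every isolate that saturates at 40%, understate breadth, and possibly credit the plasma's activity to other specificities. With HIV-1, an antibody can share the plasma's specificity despite staying below 50% on most strains that the plasma neutralizes. Whether yours does needs checking.

So titrate everything, and fit without fixing the maximum. If several plateaus are indeed low, use absolute IC20 for all isolates. Include an irrelevant antibody, which should yield no IC20, and weak neutralizers, which should stay narrow. If your pseudoparticles are noisy, lift the threshold above control scatter. Only then look for a strong negative rank correlation with plasma ID50.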